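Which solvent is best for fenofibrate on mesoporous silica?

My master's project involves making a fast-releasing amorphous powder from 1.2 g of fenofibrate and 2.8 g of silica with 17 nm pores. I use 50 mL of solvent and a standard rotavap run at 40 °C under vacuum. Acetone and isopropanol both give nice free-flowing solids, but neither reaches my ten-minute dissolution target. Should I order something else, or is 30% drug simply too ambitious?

Your biggest gain will probably come from leaving the vacuum off and evaporating at the normal boiling point. The standard 40 °C run tends to leave a few crystals and noticeably slower release whichever of those solvents you pick. Presumably the drug drops out of cool solution before it gets inside the silica, while hot solvent buys it time. A 30% loading is reasonable for your pores, so don't lower it yet.

Keep your quantities and use ethyl acetate, which is a helpful but smaller improvement. Make sure the rotavap is vented, set about 50 rpm, and heat the bath enough to boil the liquid at 77 °C. A hotter bath with the pump on won't work, as the solvent still boils cool. When you can see no more liquid, go below 10 mbar for 30 minutes, then check residual solvent.

Run non-sink dissolution for two hours alongside a cool ethyl acetate batch, since this hasn't been established across silicas. Check fresh and stored samples by X-ray diffraction as well as calorimetry, which can miss traces. If crystals still cause trouble, then move toward 20–25%.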